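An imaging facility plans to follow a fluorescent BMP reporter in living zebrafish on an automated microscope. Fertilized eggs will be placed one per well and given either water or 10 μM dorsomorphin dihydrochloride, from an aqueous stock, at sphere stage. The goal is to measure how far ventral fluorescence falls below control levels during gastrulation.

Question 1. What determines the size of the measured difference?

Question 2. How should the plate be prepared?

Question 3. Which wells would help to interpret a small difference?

Answer 1. A reporter responds only to inhibitor that reaches the cells, whatever the concentration in the well. This salt reportedly dorsalizes far less at 10 μM when the chorion is present, probably because access is limited. Eggs loaded as collected could therefore give clear images with misleadingly little change.

Answer 2. Dechorionate before loading. Around 3 hours after fertilization, swirl embryos gently in 0.5 mg/mL pronase until chorions begin collapsing, then give three E3 washes. At sphere, use a wide, polished glass pipette to move them, always submerged, into wells containing drug or vehicle. Line the wells thinly with 1% agarose and pre-equilibrate them with the matching solution. Carry over little liquid, hold the plate at 28°C, and keep it dark between exposures.

Answer 3. Include intact and dechorionated wells from the same clutch, each with and without drug, since the chorion effect has been described by a single laboratory without measurements. Keep some embryos until early somite stages, when elongation offers evidence of dorsalization that is independent of the reporter.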